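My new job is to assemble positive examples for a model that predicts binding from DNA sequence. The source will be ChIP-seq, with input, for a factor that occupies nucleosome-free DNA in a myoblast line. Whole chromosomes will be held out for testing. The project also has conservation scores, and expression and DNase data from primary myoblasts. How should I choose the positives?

Leakage from overlapping training and test windows is the usual fear, but holding out chromosomes deals with it.

I'm more struck that calls from one assay are about to become ground truth. However significant they are, their error estimate says little about whether they would be confirmed elsewhere, and testing against equally flawed labels won't expose the trouble.

If I took every peak below 1% FDR, a quarter or more could come from closed chromatin, where this factor isn't expected. Nobody knows what produces these, but they are mainly distal and, as far as they've been tested, mostly don't validate. My model would learn a diluted picture of distal binding.

I'll therefore accept a peak only when its most enriched 250 bp overlaps a DNase-sensitive region in the primary myoblasts, which are a close enough relative. The remainder will go in a separate file and stay out of the negatives too, because some may be real. They should carry markedly fewer motifs than the accepted peaks. If the two sets look alike I'll revisit the map, and otherwise I'll train on the accessible set.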